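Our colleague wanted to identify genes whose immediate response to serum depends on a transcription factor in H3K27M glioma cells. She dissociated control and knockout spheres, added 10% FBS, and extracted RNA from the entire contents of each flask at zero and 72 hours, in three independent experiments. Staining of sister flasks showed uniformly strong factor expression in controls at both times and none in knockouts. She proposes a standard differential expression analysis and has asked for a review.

She should run the analysis as proposed. A count model with terms for experiment, genotype, time and the genotype-by-time interaction suits this design. The interaction identifies genes whose serum response differs in the knockout. She should inspect sample clustering, control the false discovery rate, and report effect sizes.

Short serum exposures cause trouble when they are used to judge whether cells can remain stem-like over the long term. Both genotypes may flatten at first, with only controls regrowing spheres by weeks four to five. In prolonged cultures, attached controls can also silence the factor, so a whole-flask extract blurs the comparison and the fractions must be collected separately.

Her question concerns the immediate response, which falls within the period she sampled. Her controls also still express the factor uniformly at harvest, so no silenced population is diluting the contrast. Neither extra weeks of culture nor separate fractions are needed to answer it. The existing RNA is suitable, and her conclusions should be stated for the first three days of exposure.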